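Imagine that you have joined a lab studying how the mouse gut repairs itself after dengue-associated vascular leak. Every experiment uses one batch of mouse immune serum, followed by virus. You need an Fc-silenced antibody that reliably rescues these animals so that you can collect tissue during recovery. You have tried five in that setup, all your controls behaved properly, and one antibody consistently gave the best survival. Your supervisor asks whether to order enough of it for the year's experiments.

Yes, you should place the order. Some of you will hesitate at the mouse serum, so let us recall when that matters. If you are choosing a medicine for people, mouse serum can make you discard a good candidate. The treatment seems to compete with the antibodies that enhance infection, and the two species make different sets of those antibodies. For that decision, you would want human immune sera before rejecting anything.

But what is your antibody for? It has to rescue mice given this particular batch of mouse serum, and that is exactly what you measured. Your test and your intended use match. A screen with human serum would spend animals on a question you are not asking.

So do the ordinary thing. Compare each survival curve with the nonbinding control, take the antibody that protects most reliably, and keep the dose and timing that worked. Multiply that dose by the number of animals planned, and allow some extra for losses. If you ever replace the serum batch, pilot it again, because doses do not carry over.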